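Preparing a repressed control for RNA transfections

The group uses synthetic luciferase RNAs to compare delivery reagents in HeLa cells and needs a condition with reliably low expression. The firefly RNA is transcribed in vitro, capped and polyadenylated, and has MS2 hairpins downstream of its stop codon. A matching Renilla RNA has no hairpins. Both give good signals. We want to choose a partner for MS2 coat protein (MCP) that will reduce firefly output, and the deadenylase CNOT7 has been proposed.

Go ahead with CNOT7. Reasoning from an enzyme's substrate causes trouble when the target is circular, because it leads people to discard deadenylation and decapping factors that can still repress strongly when tethered. This reporter has a cap and a poly(A) tail. The ordinary reasoning applies, since tail shortening reduces translation and promotes decay of a linear message.

1. Check both reporters by denaturing electrophoresis. Truncated RNA gives weak or variable expression that complicates comparisons. Do not treat them with RNase R, which digests linear RNA.
2. Prepare the CNOT7-MCP fusion and Flag-MCP as capped, tailed mRNAs. The Flag fusion shows what occupying the hairpins does by itself.
3. Seed cells evenly the day before transfection, because density affects both uptake and expression.
4. Cotransfect the two reporters with a range of effector doses, using at least three wells per condition. Keep total RNA constant with an unrelated mRNA so that the delivery burden is equal, and match each dose with a Flag-MCP control.
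5. Read both luciferases at several times, such as 6, 12 and 24 hours. Linear reporters are short-lived, and some firefly will be made before the effector accumulates.
6. Subtract background, calculate firefly/Renilla for each well, and divide the mean with CNOT7 by the mean with Flag-MCP. This gives the fraction of expression remaining after correction for delivery.
7. Repeat with firefly RNA lacking hairpins, and inspect the raw Renilla values. Neither should fall appreciably, since a fall would indicate effects beyond the intended target.
8. Adopt the lowest dose that gives adequate repression, and confirm it on another day so that the control is dependable.
9. If you intend to describe the mechanism, measure tail length and RNA abundance as well. Light output alone cannot distinguish reduced translation from loss of the message.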